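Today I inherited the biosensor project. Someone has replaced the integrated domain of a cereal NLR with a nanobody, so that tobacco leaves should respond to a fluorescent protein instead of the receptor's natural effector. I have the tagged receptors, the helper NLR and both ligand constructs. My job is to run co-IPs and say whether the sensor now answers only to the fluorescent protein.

What would a band for the natural effector tell me? Most of this sensor is still the parent receptor, which might hold that effector even if the nanobody never binds it and nothing fires. That behaviour is known from very few receptors, so I must check ours. I'll join the domains flanking the nanobody and include this deletion in my first pull-down, beside parent and sensor, with both ligands. A band surviving deletion points to association elsewhere. I'll judge selectivity by which ligand triggers cell death, with no-ligand and no-helper controls.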